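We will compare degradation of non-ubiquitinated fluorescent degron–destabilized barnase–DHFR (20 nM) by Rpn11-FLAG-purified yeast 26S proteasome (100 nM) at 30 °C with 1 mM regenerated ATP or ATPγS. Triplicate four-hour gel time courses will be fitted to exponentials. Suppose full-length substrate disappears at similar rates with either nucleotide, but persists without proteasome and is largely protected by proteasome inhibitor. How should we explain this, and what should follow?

Dependence on proteasome and protection by inhibitor place the cleavage at the proteasome's active sites. The remaining questions are which particle is responsible and whether it needs ATP hydrolysis.

Free 20S core could degrade a loosely folded substrate with either nucleotide. However, purification through Rpn11 selects for the regulatory particle, so free core should arise mainly from dissociation, which both nucleotides oppose. At a rough 1 to 5% contamination, there would be 1 to 5 nM core, each particle needing to process 4 to 20 substrates. That is possible over hours, but to dominate, it would have to outperform the capped enzyme by some 20 to 100 times per particle. Free yeast core has a mostly closed gate, whereas nucleotide-bound 26S, particularly with ATPγS, can hold its gate open. Trace core is therefore the less likely explanation.

Residual hydrolysis also deserves sizing up, since fivefold excess enzyme needs less than one turnover in four hours. ATPγS is hydrolysed slowly, and some ATP may be carried over. Even so, a motor slowed roughly tenfold or more should give slower degradation unless another step is strongly limiting. Similar rates thus show that hydrolysis does not set the pace. Nucleotide exhaustion is unlikely, because ATP is regenerated and ATPγS consumption is slow.

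The likeliest explanation is ubiquitin-independent degradation by 26S that needs little or no ATP hydrolysis, with the disordered degron and spontaneously unfolding barnase entering the core without forceful pulling. Loss of the full-length band does not show that DHFR was unfolded, so the gels should next be examined for a DHFR-containing fragment. Stabilizing barnase with barstar should suppress the degradation, and a ubiquitinated, stably folded substrate should be strongly inhibited by ATPγS. A native gel, followed by an assay of purified 20S at the level found, would confirm the assignment to 26S.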